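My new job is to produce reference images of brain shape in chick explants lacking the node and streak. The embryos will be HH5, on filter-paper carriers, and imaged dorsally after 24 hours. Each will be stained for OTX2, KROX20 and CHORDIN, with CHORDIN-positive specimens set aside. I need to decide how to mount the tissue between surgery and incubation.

Leftover node is the obvious fear, but the CHORDIN stain already takes care of that.

The surgery does remove something besides a signal, though: it takes out the material joining left to right. When a tissue is still bending and expanding, losing a physical connection can change its shape regardless of any instructions that were lost too.

Here each neural half would fold by itself, run into the other at the front and protrude rearwards through the opening. I'd often be photographing an inside-out brain, with OTX2 broken into two to four patches behind KROX20. My reference images would present a mounting artefact as development without a node.

An open midline with loose confinement produces that reversal, so I'll deal with both. Once the membrane is free of yolk and saline, I'll coax the cut edges into contact with an eyelash knife. Next comes a barrier of small burns, made at about 250°C, hugging the whole outline. The extraembryonic tissue spreads outwards, so a partial or distant fence won't do. I'll try a few distances first to find one that holds without singeing, and for every specimen I'll mark the orientation and check that the seam is still closed before it goes into the incubator.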